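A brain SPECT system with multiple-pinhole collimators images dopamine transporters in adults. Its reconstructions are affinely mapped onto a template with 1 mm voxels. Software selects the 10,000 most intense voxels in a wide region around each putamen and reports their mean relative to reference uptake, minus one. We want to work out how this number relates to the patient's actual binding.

Let H be intracranial volume. Mapping every head to one template multiplies all volumes by DET, which is proportional to 1/H. Here DET is the absolute determinant of the affine's 3 × 3 linear part, running from native to template millimeters.

Native striatal volume is roughly proportional to H^0.4, and thus to DET^−0.4. After mapping, it is proportional to DET × DET^−0.4 = DET^0.6.

A constant selection consequently covers a fraction of the striatum proportional to DET^−0.6. In a small head, that fraction is smaller and concentrated around the peak, so the reported ratio is higher even when true binding is identical.

To hold the fraction steady, the selection must grow with the structure. On this grid, use N = round(10,000 × DET^0.6) per side, within regions comfortably larger than N. Recalculate the ratios and their normal limits.

No collimator property entered this argument, although its performance with pinholes needs local confirmation. Plot normal ratios against DET under both rules. Expect a flatter rise with some slope remaining, since the whole-striatum exponent may undercorrect the putamen.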